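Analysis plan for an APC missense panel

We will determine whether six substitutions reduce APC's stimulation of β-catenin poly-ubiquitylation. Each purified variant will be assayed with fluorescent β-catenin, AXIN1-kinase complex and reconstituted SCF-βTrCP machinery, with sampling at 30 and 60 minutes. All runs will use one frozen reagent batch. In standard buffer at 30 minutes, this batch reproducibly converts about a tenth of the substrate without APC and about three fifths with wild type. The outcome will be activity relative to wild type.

**Conditions.** Partial GSK3 inhibition is warranted when AXIN1 and its kinases alone convert enough substrate to obscure APC's contribution. Our batch has a low, measurable baseline and an approximately sixfold window with substrate remaining. We will therefore use standard buffer without inhibitor.

**Measurement.** The primary endpoint, f, will be poly-ubiquitylated β-catenin divided by total lane β-catenin at 30 minutes, both read in the substrate channel. Everything above the mono- and di-ubiquitylated bands will count, so that the shorter chains favored by APC are included.

**Scoring.** Three independent runs will each contain all variants and both references. We will compute [f(variant) − f(no APC)]/[f(wild type) − f(no APC)] within each run and present individual values with their means. Variants that cannot be resolved will share a tier.

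**Verification.** Kinase-dead GSK3β will provide the negative control. We will compare the scores with phosphodegron immunoblots and check their order at 60 minutes.

**Interpretation.** A normal score will not establish that a substitution is benign, since this assay misses defects involving other cellular factors.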